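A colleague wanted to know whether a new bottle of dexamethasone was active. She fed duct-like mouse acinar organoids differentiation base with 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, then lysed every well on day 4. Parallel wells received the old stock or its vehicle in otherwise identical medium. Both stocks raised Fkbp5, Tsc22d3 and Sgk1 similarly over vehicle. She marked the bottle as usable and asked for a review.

Her conclusion stands, and the bottle can go into use. Leaving these drugs in until harvest becomes a problem when cultures continue beyond day 4 to mature. At that stage both must come out, because continued treatment restrains Amylase and Cpa1 even as ductal markers decline.

Her experiment ended on day 4, so all exposure fell within the helpful early window. She also claimed only glucocorticoid activity, which is what those three genes report. The usual comparison of reference-normalized expression against vehicle and old stock is sufficient, with no washout arm needed.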